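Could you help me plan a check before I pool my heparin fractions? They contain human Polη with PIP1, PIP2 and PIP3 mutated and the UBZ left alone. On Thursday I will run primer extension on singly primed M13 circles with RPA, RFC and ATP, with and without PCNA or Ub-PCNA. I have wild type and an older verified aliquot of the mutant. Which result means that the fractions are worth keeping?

Expect good fractions to extend less with either clamp than with none. The UBZ cannot give net stimulation without at least one PIP box, so Ub-PCNA inhibits this mutant too. Insisting on unchanged or stronger bands would cost you good protein.

Give each sample its own no-clamp lane, strong enough to show a drop. Confirm that wild type is stimulated, and fix the assay first if it isn't. Then compare the fractions' basal activity with your older aliquot. If that is normal and both clamps lower extension, keep them, subject to your usual identity and purity checks.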